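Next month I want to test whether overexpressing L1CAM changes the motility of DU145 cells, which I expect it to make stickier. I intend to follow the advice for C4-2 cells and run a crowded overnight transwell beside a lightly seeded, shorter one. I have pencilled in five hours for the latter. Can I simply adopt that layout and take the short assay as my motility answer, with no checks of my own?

The layout is right, but I cannot skip the checks. In C4-2 cells, extra L1CAM reduces migration under dense, long conditions and increases it under sparse, short ones. That need not carry over to DU145. In PC3 cells, L1CAM knockdown reduces aggregation, yet lowers migration in the dense assay and still does so with fewer cells or less time. I have to find out how my own pair behaves.

First, I will pilot both lines at the low density and choose an early time with countable migration. Five hours is only a guess, and nearly empty membranes would give me a useless ratio.

Second, I will run the protocols side by side in 24-well inserts with 8 µm pores: 2 × 10⁵ cells for 16 hours, and 2 × 10⁴ for the piloted time. Both settings change together because the known reversal comes with the combination.

Third, I will divide each L1CAM count by the control count from that same protocol.

Fourth, if those ratios disagree, I will repeat both densities for a single duration and examine the tops of the membranes before swabbing. A ratio that still shifts tells me density matters. Extra clumps in the dense L1CAM wells would fit cells holding each other back without proving it, since a secreted attractant accumulating above the membrane could also retain them. If the ratios now match, I will compare early and late times at one density to test duration.

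Fifth, I will track single cells before calling anything individual motility. This is the main gap in my plan, because cells that merely attach sooner could lead at an early count.

Agreement between the protocols will be written up as a shared direction, and disagreement as two results that depend on assay conditions. I will keep the layout, add the pilot and reserve the time-lapse microscope.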